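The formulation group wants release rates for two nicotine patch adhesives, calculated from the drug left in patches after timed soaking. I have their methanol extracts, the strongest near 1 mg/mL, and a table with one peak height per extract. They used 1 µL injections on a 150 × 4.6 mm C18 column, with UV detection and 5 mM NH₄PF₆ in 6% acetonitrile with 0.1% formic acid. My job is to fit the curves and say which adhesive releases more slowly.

I should remeasure the extracts with 20 mM NH₄PF₆ in the aqueous component before fitting anything, diluting both extracts and calibrants in mobile phase where I can. With just 5 mM of the retaining counterion, a microliter of methanolic nicotine can change shape from one injection to the next, although it occupies under 0.1% of the void volume. A broadened peak is shorter, so my fit would read it as drug that had left the patch.

If the group cannot change either salt or solvent, my fallback is a 0.5 µL injection. Either way, I want about six superimposed runs of the earliest, most concentrated sample, with matching widths, tailing and shoulders. Steady areas alone would not show that the shape is stable. If variation persists, I will compare methanol and mobile phase at the same load, then vary volume at fixed mass to distinguish overload.

Support for these settings is thin, so our column has to pass that check. Then I can recalibrate, calculate the remaining nicotine and compare rates.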